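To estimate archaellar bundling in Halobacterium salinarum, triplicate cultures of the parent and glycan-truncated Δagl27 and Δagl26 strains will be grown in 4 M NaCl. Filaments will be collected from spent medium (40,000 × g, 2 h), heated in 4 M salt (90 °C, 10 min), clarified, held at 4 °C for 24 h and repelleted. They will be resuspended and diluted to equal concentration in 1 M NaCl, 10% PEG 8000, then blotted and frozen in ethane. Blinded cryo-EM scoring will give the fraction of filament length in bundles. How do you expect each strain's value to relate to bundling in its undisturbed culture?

The values will probably overestimate bundling in culture, and even the ranking of strains may not carry over.

The main problem is 10% PEG 8000, which pushes long filaments together by depletion attraction. Pelleting, heating and dropping from 4 M to 1 M salt also erase or rearrange the original contacts, so the grids will show bundles formed during preparation. Identical handling does not cancel this: truncating the glycans changes surface charge and spacing, and hence the response to PEG and salt. Alternatively, all three strains could approach complete bundling, hiding a real difference.

Instead, image filaments on minimally handled cells in their 4 M medium without PEG, for example by fluorescence labelling.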